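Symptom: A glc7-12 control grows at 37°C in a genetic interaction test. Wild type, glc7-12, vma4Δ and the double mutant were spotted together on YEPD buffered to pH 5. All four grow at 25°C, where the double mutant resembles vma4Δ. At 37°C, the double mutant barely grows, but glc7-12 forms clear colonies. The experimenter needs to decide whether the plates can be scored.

Rejecting these plates as a strain mix-up would probably discard a valid result. YEPD buffered to pH 5 suppresses the temperature sensitivity of glc7-12 and rsp5-1. Each single mutant is expected to grow at 37°C, while its combination with a vma deletion grows very poorly.

Check: Spot glc7-12 and wild type on buffered and unbuffered YEPD at 25°C and 37°C. If the mutant grows at 37°C only with buffer, the medium explains it. If it grows on both, verify the genotype and measure the incubator temperature. Confirm the vma4Δ strains by their poor growth at pH 7.5.

Action: Score all four strains on the same pH 5 plate, setting wild type to one. Multiply the two single-mutant values to obtain the growth expected without an interaction. A double mutant well below that product indicates a negative interaction. Repeat with independent spores isolated at 25°C.

Limits: Suppression need not restore full colony size. It is described qualitatively for just these two alleles, and it could reflect acidity, potassium or osmotic effects.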